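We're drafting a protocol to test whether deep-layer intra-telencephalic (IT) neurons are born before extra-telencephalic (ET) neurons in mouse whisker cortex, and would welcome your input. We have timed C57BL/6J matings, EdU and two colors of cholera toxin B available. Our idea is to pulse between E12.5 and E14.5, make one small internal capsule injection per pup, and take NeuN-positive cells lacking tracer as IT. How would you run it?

A neuron becomes labeled only if its axon picks up tracer at the injection site. Small capsule injections mainly reach E13.5-born neurons and miss essentially the whole E12.5 cohort, as does callosal tracing. Your rule would make those early cells IT without evidence, and could produce the very order you are testing for.

Base the comparison on positive labels instead. Callosal filling is workable for this, though it isn't established as more accurate than exclusion.

Give each dam one 50 mg/kg intraperitoneal EdU pulse. At P5, inject 0.5% cholera toxin B into the callosum, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, spreading 460 nl per site over depths of 1.05–1.35 mm. Don't delay, since layer 6 labeling is much lower at maturity. Put 27.6 nl of the other color into the opposite capsule.

Analyze the capsule side at P10, rejecting brains unless most upper-layer neurons carry callosal label. Within each tracer and layer, divide traced EdU-positive neurons per section at each date by their sum across dates. Judge the order from those distributions, and list untraced neurons as unclassified.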